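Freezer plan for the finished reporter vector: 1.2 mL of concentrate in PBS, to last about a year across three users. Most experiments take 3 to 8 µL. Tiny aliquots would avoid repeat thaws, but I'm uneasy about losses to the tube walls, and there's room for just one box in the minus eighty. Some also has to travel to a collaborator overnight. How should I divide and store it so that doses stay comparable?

Make 80 single-use aliquots of 15 µL, which fit one 81-place box and give about 25 per user after shipping and titering. Wall losses should be modest for a concentrate, and identical aliquots keep them consistent.

1. Use prelabelled, chilled, low-protein-binding 0.5 mL screw-cap tubes with O-rings. If your experiments allow, add sterile BSA to 0.1 to 0.5% to reduce adsorption.
2. Mix the whole pool gently, dispense on ice, spin briefly and freeze everything together on dry ice. Store the box at the back of the freezer.
3. Titer a thawed aliquot, so that doses reflect the freezing loss. Reserve two more for six and twelve months, using the same cells and protocol.
4. Thaw on ice and use the same day. For 3 µL doses, dilute in medium just before use and pipette a larger volume. Keep refrozen leftovers for work where dose doesn't matter.
5. Ship the collaborator's tubes early in the week on about 5 kg of dry ice, with packaging agreed with your biosafety office. Include a spare for titering on their cells.

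If you expect more than about 75 separate uses, switch to a 100-place box and 12 µL aliquots, which still cover your largest usual dose.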